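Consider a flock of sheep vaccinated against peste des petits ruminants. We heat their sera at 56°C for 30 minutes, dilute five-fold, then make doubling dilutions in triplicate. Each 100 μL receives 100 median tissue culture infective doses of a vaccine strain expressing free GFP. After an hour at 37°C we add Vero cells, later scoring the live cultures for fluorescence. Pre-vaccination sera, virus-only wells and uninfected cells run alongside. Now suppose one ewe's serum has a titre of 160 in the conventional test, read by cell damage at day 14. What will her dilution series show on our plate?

I start by asking what differs between our plate and the test that gave 160. The serum is the same, but the virus carries an extra gene and I am scoring fluorescence instead of cell damage.

Could GFP change how readily the virus is neutralized? Neutralizing antibodies bind the haemagglutinin and fusion proteins on the envelope. Free GFP is made inside the infected cell and is fused to neither, so those targets should be unchanged. The extra gene might slow growth slightly, but that mainly affects when I can read the plate.

Could the readout move the endpoint? Fluorescence reveals a small focus before damage is obvious, so a well with a little surviving virus might count as infected sooner. However, fourteen days gives that same survivor time to cause damage in the conventional test. Both methods ultimately ask whether any infectious virus escaped. Reading too early would inflate the titre, and the virus-only wells wouldn't cancel that error, because 100 doses light up sooner than one survivor. I would therefore read once the number of positive wells has stopped rising.

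I also wonder whether 100 doses means the same in both tests. A several-fold difference could move the endpoint by a dilution or so, but with cells, growth and antigens so similar, I see little reason for one. A back-titration scored by fluorescence would confirm the dose.

I therefore expect her titre to be about 160, assuming both tests express dilutions the same way. Counting before virus addition, her wells should be dark at 1:5, 1:10, 1:20, 1:40 and 1:80, mostly dark or mixed at 1:160, and green from about 1:320 onward. An endpoint one doubling either side would be ordinary variation. Her pre-vaccination serum and the virus-only wells should give green foci, while uninfected cells stay dark.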